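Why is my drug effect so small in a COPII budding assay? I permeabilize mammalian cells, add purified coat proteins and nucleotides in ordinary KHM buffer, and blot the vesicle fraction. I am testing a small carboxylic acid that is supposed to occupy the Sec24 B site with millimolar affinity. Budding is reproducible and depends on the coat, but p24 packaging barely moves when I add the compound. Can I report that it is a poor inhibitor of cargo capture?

Best answer: Not yet, because your buffer may be competing with your compound. KHM contains about 110 mM acetate, and acetate can bind the B-site arginines that recognize the carboxylates of export signals and drugs. That could weaken capture in your control and shrink the drug effect. For simple competition, apparent Kd = Kd × (1 + [acetate]/Kd,acetate). Repeat the experiment in chloride as follows.

1. Make the reaction buffer 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2. Digitonin-permeabilized cells need no sorbitol.
2. Close the other routes by which acetate gets in. Permeabilizing in KHM is fine, but wash and resuspend the cells in chloride buffer. Keep the coat proteins in chloride, and balance the compound's sodium with NaCl.
3. Per 100 µL, mix cells containing 25 µg protein, 0.2 mM GTP, 1 mM ATP, an ATP-regenerating system, 2 µg Sar1, 2 µg Sec23/24 and 4 µg Sec13/31. Titrate the compound, around 10 mM if it is 4-phenylbutyrate. Stop after 10 minutes at 37°C to limit post-ER contamination.
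4. Include a B-site mutant, such as human Sec24D L750W, to show what complete blockade looks like.
5. Blockade also lowers vesicle yield, so divide each cargo's treated/control ratio by the mean ratio of B-site-independent cargoes. With Sec24D, use syntaxin 5, membrin, Erv46 and Rer1, and check that they move together. Sec22b suits only Sec24A/B.
6. Check membrane integrity with ribophorin I and a reaction without coat. Avoid calnexin, BiP, GRP94 and ERp57, whose packaging rises with blockade.

The evidence for acetate binding is structural, and neither its affinity nor the size of its effect on budding is established. You can measure the interference yourself by running both buffers at equal ionic strength, each with and without your compound.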